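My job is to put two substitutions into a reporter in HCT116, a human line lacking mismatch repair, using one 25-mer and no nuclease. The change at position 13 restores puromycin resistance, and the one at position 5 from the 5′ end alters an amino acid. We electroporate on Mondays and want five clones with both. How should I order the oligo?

I'll be selecting for one part of a molecule and trusting another part to come along. If a cell shortens a donor before incorporating it, the selected part can arrive alone, and the survivors look just the same.

Here the passenger is position 5. Mouse embryonic stem cells usually lose it, probably because an endonuclease cuts between the changes. I can only suspect that of HCT116, but it would leave me with mostly single mutants.

A cap on the end wouldn't stop an internal cut. What works in the mouse cells is three phosphorothioates immediately 3′ of the outer change, so I'll order them at 5–6, 6–7 and 7–8, with a locked nucleic acid at 13 and ordinary DNA at 5. I'll pilot this beside an unprotected version, and sequence colonies from each before deciding how many to pick.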